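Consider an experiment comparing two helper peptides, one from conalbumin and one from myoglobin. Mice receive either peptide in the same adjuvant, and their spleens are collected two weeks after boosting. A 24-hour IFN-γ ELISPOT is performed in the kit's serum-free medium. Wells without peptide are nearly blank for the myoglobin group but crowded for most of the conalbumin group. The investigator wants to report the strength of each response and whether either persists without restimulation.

A no-peptide well measures what cells do in the assay medium, which need not be what they were doing in the animal. Serum-free media can contain albumin and other proteins, and one immunogen may prime cells that react to an ingredient while another does not. The resulting spots look like persistent activation. Neither a clean comparison group nor a vaccine prepared without serum excludes this. Subtraction is also unreliable, because it discards cells that respond to both medium and peptide, and there is no general correction factor.

The remedy is to test the same cells in two media.

1. Prepare base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids and standard concentrations of sodium pyruvate and penicillin-streptomycin. Omit serum, albumin and serum substitutes.
2. Divide the splenocytes of each mouse, from both groups, between RPMI and kit medium. Use the assigned medium for resuspension, peptide dilution and filling wells. Freeze the surplus. When working from thawed cells, always repeat the kit condition, since freezing might itself alter background.
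3. Plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide, starting at 20 µg/mL. Incubate for no more than 24 hours.
4. Record background for each mouse in each medium, and calculate the specific response as matching-peptide spots minus no-peptide spots.

When background recurs in kit medium but collapses in RPMI, and the specific response remains, report it as medium-dependent and adopt RPMI for every group. A clean IFN-γ ELISA on supernatant from unstimulated RPMI cultures adds support. When the specific response also collapses, examine viability and a positive control. When background remains in both media, activation in vivo is more plausible, though unproven.

The evidence for this artifact is narrow. Cross-reactivity is suspected, no ingredient has been identified, and kit medium can be satisfactory with other immunogens. Protein-free RPMI may not sustain longer cultures or other cell types, so test it before extending its use.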